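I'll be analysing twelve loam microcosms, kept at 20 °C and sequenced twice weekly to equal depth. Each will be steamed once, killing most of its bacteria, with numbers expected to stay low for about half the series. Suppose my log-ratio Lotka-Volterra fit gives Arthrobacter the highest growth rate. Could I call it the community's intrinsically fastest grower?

Most people would ask about uneven read counts, but depth will be matched. What bothers me is that my analysis hard-wires a quantity the experiment changes, and errors in hard-wired quantities leak into estimated ones. Rodent satiety ratios do this by assuming an empty gut before every meal, so a snack gets credit for a pause that earlier food helped cause.

For me, the neglected quantity is the changing bacterial total, and Arthrobacter's lead might be the leak. In mouse guts, wide load swings can erase agreement between log-ratio and absolute growth rates, while largely sparing interactions and sparing perturbation effects most. That is surprising, given that load multiplies just the interactions. Absorption by the intercept is probably responsible, but the evidence is thin, and I can only suspect the same of soil.

I couldn't make the claim yet. I'll have dead-cell DNA excluded before sequencing and counting, request 16S copies per gram for every sample, and scale them to a mean of 1. A variance close to or beyond 1 will rule out reading my log-ratio growth rates biologically. I'll then fit both forms with ridge, express them against the same reference taxon, and see whether Arthrobacter still leads.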